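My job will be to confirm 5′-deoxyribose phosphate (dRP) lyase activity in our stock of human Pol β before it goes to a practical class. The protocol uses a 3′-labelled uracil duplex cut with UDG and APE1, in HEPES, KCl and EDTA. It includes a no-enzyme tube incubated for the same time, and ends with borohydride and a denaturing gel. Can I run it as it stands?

The dRP can fall off unaided, but the no-enzyme tube lets me subtract that.

I pause longer over asking a multifunctional enzyme to do one step in a minimal mixture. If an omitted step builds contacts that the tested one needs, good protein looks dead. This substrate has a one-nucleotide gap, and the buffer allows no synthesis. *Bacillus subtilis* LigD would give a false negative here, probably because its lyase needs the upstream end brought up to the downstream duplex.

That failure requires an enzyme that depends on filling, though, and mine is Pol β. It removes dRP directly at the gap and needs neither metal nor nucleotide to do so. I'll keep the buffer and substrate, stop with 100 mM fresh NaBH₄ on ice, run 20% urea-PAGE, and report release above background.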